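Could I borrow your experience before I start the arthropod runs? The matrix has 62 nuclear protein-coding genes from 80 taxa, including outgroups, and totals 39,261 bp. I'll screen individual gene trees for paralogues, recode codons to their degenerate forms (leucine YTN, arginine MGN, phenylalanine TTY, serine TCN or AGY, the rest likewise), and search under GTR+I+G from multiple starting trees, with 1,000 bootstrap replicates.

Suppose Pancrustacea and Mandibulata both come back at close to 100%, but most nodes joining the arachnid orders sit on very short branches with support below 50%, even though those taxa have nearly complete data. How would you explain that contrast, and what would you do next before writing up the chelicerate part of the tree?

My first thought is whether the recoding could have erased the arachnid signal. YTN covers phenylalanine as well as leucine, and MGN covers the AGY serines as well as arginine, so some real replacements become invisible. But likelihood treats these codes as uncertainty, so the main effect is a modest loss of information. Most amino acid changes remain visible. To explain the contrast, arachnid relationships would have to depend disproportionately on those few exchanges, and I see no reason why they should.

Next I wonder whether low support conceals conflict. Fast-evolving orders, such as mites and pseudoscorpions, can wander between bootstrap trees and depress several nodes at once. That could contribute, although one or two unstable taxa would less readily explain very short branches across most of the backbone. Nearly complete data, paralogue screening and multiple starts already make the mundane explanations unlikely.

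That leaves the branch lengths themselves. Support depends on changes accumulated between successive splits. If the arachnid orders separated in quick succession more than 400 million years ago, few nonsynonymous changes would mark each split, and many would since have been overwritten. Incomplete lineage sorting could add real disagreement among genes. The same matrix can easily retain ample consistent signal for Pancrustacea and Mandibulata.

I would therefore explain the contrast as limited signal on short, ancient internodes, consistent with rapid arachnid diversification, without claiming a simultaneous split. Before writing, I would inspect gene and site concordance, check for unstable taxa, and compare the main competing arrangements, including the placement of horseshoe crabs, with an approximately unbiased test. I would also run amino acids under a site-heterogeneous model, which restores the blurred distinctions and better handles long branches. Unless those analyses converge on a resolution, I would collapse the weak nodes and report the interordinal relationships as unresolved by these 62 genes.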